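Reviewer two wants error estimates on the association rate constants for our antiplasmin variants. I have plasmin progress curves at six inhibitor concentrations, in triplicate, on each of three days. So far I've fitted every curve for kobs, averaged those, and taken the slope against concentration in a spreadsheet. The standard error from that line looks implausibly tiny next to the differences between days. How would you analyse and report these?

Use the day as your independent replicate (n = 3). Averaging first hides the variation between days, so your error only describes scatter around the line.

1. Fit kobs against inhibitor concentration separately for each day, leaving the intercept free. Check linearity and that inhibitor is in roughly tenfold excess or more.
2. Multiply each slope by (1 + [S]/Km) to correct for substrate competition, if you haven't already.
3. Report the mean and SD of the three constants, showing the individual values. A 95% confidence interval is the mean ± 2.48 SD.
4. Compare variants using log constants, paired by day if run together.

State that triplicates were technical replicates and whether all days used one protein preparation, since error in its active concentration won't appear in the SD.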